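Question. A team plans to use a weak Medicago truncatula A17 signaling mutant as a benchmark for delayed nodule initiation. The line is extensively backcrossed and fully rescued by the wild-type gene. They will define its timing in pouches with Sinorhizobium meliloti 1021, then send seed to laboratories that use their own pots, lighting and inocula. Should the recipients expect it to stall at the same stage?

Model answer. A stray second mutation is the obvious worry, but backcrossing and rescue dispose of it. What remains is that the benchmark is defined against one established stock, whose own properties may be mistaken for the effect of interest. Similarly, some mice engineered for targeting neurons can seize after surgery alone, possibly because of their insertion, inflating the apparent effect of killing those neurons.

Here 1021, a relatively poor partner, may lengthen the early lag without disturbing wild-type timing. Recipients using better strains might see prompt primordia and only a later shortage of pink nodules. This remains a suspicion for this allele, and the mechanism is unknown.

The team should first test whether the stage depends on the strain. They should inoculate both genotypes with equal densities of 1021 or highly compatible S. medicae WSM419, and score primordia, white nodules and pink nodules near days 4, 10 and 18. The line merits a general "delayed initiation" label only if it lags with both.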